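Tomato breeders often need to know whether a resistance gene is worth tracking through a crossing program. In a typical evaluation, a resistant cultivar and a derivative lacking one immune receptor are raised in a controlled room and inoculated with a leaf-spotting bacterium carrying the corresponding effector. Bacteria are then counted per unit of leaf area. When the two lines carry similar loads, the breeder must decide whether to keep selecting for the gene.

Repeat the comparison at closely spaced temperatures within the crop's normal range before abandoning the gene. A backup defense can fail at a lower temperature than the receptor does, so a single cool setting may make a valuable gene appear useless.

The precedent is Columbia Arabidopsis. There, an RPS4 knockout can pass from wild-type resistance at 22°C to full susceptibility at 24°C, partly because help from the SNC1 gene falls away. The evidence is narrow, and not every laboratory sees the effect. SNC1 is also specific to that accession, so you must establish for yourself whether tomato has any such window.

Begin with your usual temperature and another 2°C higher, keeping plants at their assigned setting through both growth and infection. Monitor temperature in the canopy. Keep plant age, lighting and humidity alike, and use a dose and sampling schedule already validated for tomato, including a day 0 count.

At each setting, inoculate both lines with the effector-bearing strain and with a matched empty-vector strain lacking that effector, using separate plants. Then calculate two quantities:

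Protection = mean log10 count (empty vector) − mean log10 count (effector)

Nonredundant contribution = cultivar protection − knockout protection

A contribution that appears only on warming points to a temperature-sensitive backup. Strong, equal protection calls for another small step upward. Stop when the intact cultivar loses protection, because either the room is too hot or the assay has failed. If the empty-vector strain grows less in the knockout, that line has heightened basal defense.

Reproduce any difference with new plants. Where a backup gene is suspected, test the cultivar, each single mutant and the double mutant at both settings, since warming alone will not expose every kind of redundancy. State the cultivar and temperatures alongside the breeding recommendation.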